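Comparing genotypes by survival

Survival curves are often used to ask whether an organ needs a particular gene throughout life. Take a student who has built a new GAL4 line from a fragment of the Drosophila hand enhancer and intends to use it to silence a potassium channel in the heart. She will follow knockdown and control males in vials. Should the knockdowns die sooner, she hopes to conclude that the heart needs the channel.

A driver acts wherever its enhancer is active. With the related driver 4xhand-GAL4, Stim or Orai knockdown damages the wings, and carrying those wings causes much of the early death in males. For a new driver and gene, this is a possibility to check. The student should inspect newly eclosed flies. If their wings are blistered or torn, she should compare intact cohorts with cohorts clipped at eclosion, in both genotypes, and use the clipped deficit if it is smaller. Whatever the wings show, she should repeat the knockdown with tinC-GAL4 before crediting the heart.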